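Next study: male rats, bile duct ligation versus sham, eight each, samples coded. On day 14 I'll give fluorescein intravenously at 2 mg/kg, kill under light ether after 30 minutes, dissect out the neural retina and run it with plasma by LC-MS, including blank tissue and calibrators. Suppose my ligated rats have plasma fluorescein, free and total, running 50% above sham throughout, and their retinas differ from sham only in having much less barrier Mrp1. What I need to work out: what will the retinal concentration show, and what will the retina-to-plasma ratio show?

The obvious reading is that both measures rise. Fluorescein is an organic anion that Mrp transporters export, so less barrier Mrp1 should mean slower removal from the retina. The ligated rats also deliver more fluorescein to the retina because their plasma level is higher.

That higher exposure is the first thing that could undo the interpretation. With roughly linear transport, 50% more in plasma throughout gives about 50% more in the retina even with a normal barrier. Retinal concentration alone therefore cannot demonstrate an efflux defect. Dividing by plasma removes this contribution, and because the plasma curves have the same shape, the correction works at 30 minutes whether or not steady state has been reached.

Protein binding could distort the ratio, since cholestasis can lower albumin and bilirubin can displace bound anions. Here, however, free and total fluorescein rise equally, so the free fraction is unchanged. A leakier barrier or altered uptake could also raise the ratio, but the retinas are assumed to differ only in Mrp1.

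Blood left in the unperfused retina will contribute some signal, which may be appreciable for a dye that enters poorly. With equal vascular volumes, it adds the same amount to both groups' ratios. That shrinks the fold difference but cannot create or reverse it.

The obvious reading holds. Retinal concentration should be more than 1.5 times sham, reflecting both greater exposure and reduced efflux. The retina-to-plasma ratio should also be higher, by a smaller factor, and that increase is the part attributable to Mrp1 loss. For illustration, a 1.4-fold ratio would accompany a 2.1-fold retinal concentration. The actual size depends on how much fluorescein efflux Mrp1 normally carries alongside other anion transporters, so it could be modest despite a large fall in the protein.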